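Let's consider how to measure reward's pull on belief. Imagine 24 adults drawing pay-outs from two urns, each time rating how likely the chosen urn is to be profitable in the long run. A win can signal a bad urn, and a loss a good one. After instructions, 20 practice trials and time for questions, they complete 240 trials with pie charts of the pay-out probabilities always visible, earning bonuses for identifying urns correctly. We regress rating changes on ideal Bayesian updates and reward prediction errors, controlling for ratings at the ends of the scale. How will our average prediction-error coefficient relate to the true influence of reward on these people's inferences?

The coefficient isolates reward's pull only if reward can be separated from evidence. Here wins can signal a bad urn and losses a good one, so the two regressors can vary separately. People who uniformly update less than an ideal observer will simply have a smaller Bayesian coefficient. Other departures from ideal updating would leak into the reward term only insofar as they track prediction errors, and an obvious source, running out of room on the scale, is controlled.

A second concern is misunderstanding. Someone who believed that every win indicated a good urn would produce a large positive coefficient, and a few such people could inflate a mean of 24. That confusion would have to survive instructions, practice and questions, with the probabilities continually displayed and bonuses favoring correct inference. It is therefore unlikely to dominate, and it would be conspicuous as a near-zero Bayesian weight with consistently wrong-way updates when reward and evidence conflict.

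Finally, ratings are noisy reports of belief. Random error in the outcome variable widens uncertainty without shrinking the slope. Error in the prediction-error regressor could shrink it, but known pay-outs and visible probabilities should keep that mismatch modest.

The average coefficient should therefore be a reasonable, approximately unbiased estimate of reward's average influence on these participants' reported inferences, with no strong reason to expect substantial inflation or attenuation. A positive value would mean that better-than-expected pay-outs raise judgments of an urn beyond what the evidence accounts for.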